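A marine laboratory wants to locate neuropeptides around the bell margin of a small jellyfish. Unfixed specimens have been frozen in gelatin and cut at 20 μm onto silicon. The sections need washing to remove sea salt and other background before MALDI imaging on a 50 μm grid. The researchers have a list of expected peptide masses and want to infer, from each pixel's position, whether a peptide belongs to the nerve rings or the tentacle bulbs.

An ion image records where material lies when the laser fires, so it reflects anatomy only if preparation has left that material in place. After washing, a section is a weak, porous network full of liquid. Evaporation creates curved liquid surfaces in its pores.

For a wetting liquid of surface tension γ in a pore of radius r, a force of about 2πrγ acts over an area πr². The pressure is therefore ΔP ≈ 2γ/r. Isopropanol, with γ near 0.021 N/m, gives about 0.4 MPa when r is 100 nm. Such stress probably explains why fragile sections crack, displacing tissue across whole pixels.

Evaporation rate is absent from the expression, so neither nitrogen nor a desiccator escapes it. We must instead eliminate γ by taking the pore fluid around its critical point, which leads to these steps.

1. Wash for 10 s with ice-cold 150 mM ammonium acetate, then directly for 30 s with pure isopropanol, which mixes with liquid CO₂.
2. Immerse the wet section in about 10 ml of isopropanol in a critical point dryer. Everything depends on no pore drying beforehand.
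3. Add bone-dry liquid CO₂ over 90 s at slow flow and 30 s at normal flow. Purge for 4 min, continuing if alcohol remains.
4. Exceed 1200 psi and 31 °C for 4 min, so that liquid and gas are no longer distinct.
5. Release gradually to 550 psi and vent, staying warm because condensation would restore the meniscus.
6. Deposit about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation, then humidify over 1 ml of 5% acetic acid for 225 s at 85 °C to extract peptides.

The argument predicts less cracking but cannot guarantee peptide recovery, and practical support is qualitative and confined to planarians. For jellyfish, photograph consecutive sections before washing and after each kind of drying. Compare tissue damage, peptide intensity and leakage past the edge, using a nuclear stain to verify the anatomy.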